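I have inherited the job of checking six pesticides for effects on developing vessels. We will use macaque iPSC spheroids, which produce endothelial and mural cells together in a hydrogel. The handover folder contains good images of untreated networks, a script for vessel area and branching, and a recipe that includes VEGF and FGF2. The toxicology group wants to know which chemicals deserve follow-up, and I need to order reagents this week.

My first thought was to follow the recipe, but that would only tell me what harms supplemented cultures. Human spheroids of this kind also build networks without added factors, probably by supplying their own. Their vessels then start inside the spheroid, whereas supplements encourage outward sprouting. The final amount is similar, yet a chemical can wipe out vessels in one medium and leave them standing in the other.

So I need enough gels for two arms. After induction, each pesticide goes into basal medium and into medium with 50 ng/mL VEGF plus 20 ng/mL FGF2. Both arms will share a plate, and each gets its own vehicle wells. I will divide treated values by the matching vehicle mean, set cutoffs from each arm's control scatter, and refer any chemical that crosses either cutoff.

The evidence comes from few compounds and a single line, so I cannot assume our macaque cells agree. I will first check that both media support networks and that supplements increase early sprouting. If basal gels fail, that arm gets the lowest supplementation that works.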